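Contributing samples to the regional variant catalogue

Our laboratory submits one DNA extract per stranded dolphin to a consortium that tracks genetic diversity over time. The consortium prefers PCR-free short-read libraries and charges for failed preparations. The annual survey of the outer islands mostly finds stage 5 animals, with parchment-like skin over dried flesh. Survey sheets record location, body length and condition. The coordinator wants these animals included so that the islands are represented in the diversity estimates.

1. Make deep dorsal muscle the priority at stage 5. Although skin looks sound and yields more and purer DNA, that DNA can be more fragmented, probably through sun and weather.
2. Store the muscle at −20 °C in a plain bag, because ethanol at ambient temperature may leave shorter fragments. Save the ethanol for an accompanying skin sample.
3. Remove several extractions' worth. Muscle yields are small and unpredictable, and extra tissue should help you reach the required input, although this has not been verified.
4. Rank extracts by DNA integrity number, measured by automated electrophoresis, and then check amount and purity. Ranking by concentration would favour skin whatever its fragment length.
5. Include both tissues in that ranking. Evidence is sparse and experience elsewhere is mixed, so our islands may differ.
6. Keep extracts below about 20 ng/µL even if their absorbance ratios look poor, since the ratios are unreliable at that dilution.
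7. Request a low-coverage run before full sequencing. Intact DNA may be microbial, and only dolphin reads contribute to the catalogue.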